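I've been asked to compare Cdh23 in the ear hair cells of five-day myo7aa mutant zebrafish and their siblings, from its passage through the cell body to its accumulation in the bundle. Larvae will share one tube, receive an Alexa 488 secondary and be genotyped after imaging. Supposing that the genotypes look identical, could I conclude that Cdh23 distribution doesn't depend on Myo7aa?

Uneven staining between groups isn't a concern, since everything shares a tube. What bothers me is asking one stain to cover places where a molecule piles up and places where it barely lingers. Two quantities below a detection limit look equal, however different they are. Here the cell bodies would match because both are blank, and the bundles because mutants still deliver enough to label them. I would be reporting no effect without having measured half of the question.

Conjugated secondaries can miss cell-body Cdh23 even in wild type, and that is the very pool that falls sharply without Myo7aa. So I need an amplified set: biotinylated secondary at 1:250 overnight at 4°C, avidin-biotin-peroxidase for 25 minutes, and fluorescent tyramide at 1:50 for about 20. I'll keep the Alexa set for bundles, and interpret cell bodies only once their wild-type signal clearly exceeds that in no-primary and Cdh23-deficient controls.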